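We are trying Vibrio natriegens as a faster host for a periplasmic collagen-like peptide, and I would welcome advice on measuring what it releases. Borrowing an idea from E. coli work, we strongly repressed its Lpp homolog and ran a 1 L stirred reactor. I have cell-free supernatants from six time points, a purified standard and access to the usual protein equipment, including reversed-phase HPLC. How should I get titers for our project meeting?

Most people would acidify, spin, inject and check a spike. In strongly Lpp-depleted E. coli reactors, that can miss nearly everything, probably because outer membrane vesicles enclose the product while the spike stays free. Whether your host does this needs testing.

Heat untreated supernatant in SDS sample buffer and run dilutions on a Tricine gel with your standard. Stain with Coomassie, stay within the linear range, and divide micrograms of intact peptide by microliters of original supernatant for g/L. Present those titers unless HPLC matches them on early, middle and late reactor samples.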